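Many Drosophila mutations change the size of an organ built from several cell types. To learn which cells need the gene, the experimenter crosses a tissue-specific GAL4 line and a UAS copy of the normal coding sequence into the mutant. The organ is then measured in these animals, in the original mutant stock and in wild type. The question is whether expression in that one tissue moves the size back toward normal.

Rescue is usually scored against the original mutant, which wrongly takes for granted that the driver does nothing. An insertion can disrupt its host gene. For example, repo-GAL4 is a lethal insertion in repo, and one copy can lengthen an already elongated mutant nerve cord by nearly half. Animals matching the original mutant may therefore have recovered substantially. Evidence for that size is thin, so measure your own mutants carrying the same driver without the rescue construct. Subtract the rescue group's mean from theirs, and judge rescue by that difference and its confidence interval.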